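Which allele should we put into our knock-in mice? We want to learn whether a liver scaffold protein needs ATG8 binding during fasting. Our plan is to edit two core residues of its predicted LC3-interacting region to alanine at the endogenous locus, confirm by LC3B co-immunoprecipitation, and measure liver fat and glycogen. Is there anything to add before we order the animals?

Two alanines and an LC3B blot are standard, but could give you healthy mice that retain most ATG8 binding. LMX1B mutated this way and overexpressed in human cells binds LC3B poorly, yet largely keeps its function and four of six paralog interactions. Whether that happens at native levels is unknown. First compare wild type, the alanine mutant and a −1 through +8 deletion (aromatic residue as 0) against every mouse paralog in cells, planning to recheck in liver. Order an allele only if it sharply weakens all wild-type interactions, favoring the alanines if both succeed.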